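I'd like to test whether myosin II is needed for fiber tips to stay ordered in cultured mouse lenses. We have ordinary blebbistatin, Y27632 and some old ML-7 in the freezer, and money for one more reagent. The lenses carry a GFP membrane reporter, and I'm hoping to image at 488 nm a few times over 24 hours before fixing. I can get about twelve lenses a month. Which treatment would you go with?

I'd buy para-aminoblebbistatin. It inhibits myosin II directly and tolerates GFP imaging, whereas 488 nm light inactivates ordinary blebbistatin and makes it phototoxic, which could itself disorder the tips. Para-nitroblebbistatin also works, but is less soluble.

1. In month one, use three mice at 25 µM and three at 50 µM, giving each animal's other lens matched DMSO, ideally 0.1 to 0.2%. Let lenses recover for two hours first and discard any that cloud. Include about 1 ng/mL FGF2 throughout in serum-free medium (borrow some if needed). Without it, control tips lose order, while 5 ng/mL or more tightens packing and could mask an effect. Confirm the dose against freshly fixed lenses.
2. Image before dosing and at about 4, 12 and 24 hours, using low power and the same region. Fix, stain with phalloidin and score tip order blind.
3. In month two, repeat the lowest effective dose in six pairs, counting each mouse as one replicate.
4. If you see an effect, follow up with Y27632 at up to 50 µM. Agreement strengthens the case, although ROCK has other targets. I'd skip the ML-7, given its age and poor selectivity.

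Before trusting a negative result, check that the drug relaxes cultured cells, and raise the dose in small steps in case penetration is limiting. Some blebbistatins damage fibers by 50 µM, so find your compound's limit. Phosphorylated myosin light chain is a useful check for Y27632, but won't report blebbistatin activity.

If the order is delayed, titrate your ordinary blebbistatin from 25 µM in the dark and image only after fixation.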